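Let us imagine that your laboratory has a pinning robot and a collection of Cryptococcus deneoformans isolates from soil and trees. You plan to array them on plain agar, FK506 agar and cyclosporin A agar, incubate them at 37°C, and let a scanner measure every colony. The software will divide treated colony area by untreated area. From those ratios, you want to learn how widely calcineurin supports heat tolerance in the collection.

Think about an isolate whose two ratios come out close to one. The drugs act through different binding proteins, so it feels as though you have two independent votes against calcineurin. But the scanner only measures what the drugs did. In Cryptococcus gattii, we know of a strain that tolerates both, yet grows clearly worse on agar at 37°C once its calcineurin catalytic subunit is deleted. Deletion does more than FK506, and the gap is less obvious with cyclosporin A. Nobody can promise that your isolates will do the same, so you have to test them.

Begin with genetics, which matters most. Make two independent deletion mutants of each tolerant isolate you want to classify, and two of a sensitive isolate as a control.

Next, put mutants and parents side by side in fivefold dilution spots. Use YPD without drug, with 1 µg/mL FK506 and with 100 µg/mL cyclosporin A, for 48 hours at 24°C and 37°C. Ask whether the untreated mutants fall behind their parent when warm. That is your qualitative measure of dependence.

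Then go to liquid. Start shaken YPD cultures in triplicate at 0.2 OD600/mL and track them for 96 hours at each temperature. Why bother? That C. gattii strain's mutants do better than those of sensitive strains on agar, but in flasks they are about as impaired as the others. We have no grounds for calling either assay the truer one, so you report both.

Would you still like to use drugs on the robot? Try vehicle, the standard dose and a higher soluble dose in spot tests, with and without pretreatment. A treatment qualifies for that isolate only if the parent drops to the untreated mutant's level and the mutant suffers nothing extra at either temperature. If none qualifies, use mutants.

So let the robot find the tolerant isolates, and classify them by their deletions.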